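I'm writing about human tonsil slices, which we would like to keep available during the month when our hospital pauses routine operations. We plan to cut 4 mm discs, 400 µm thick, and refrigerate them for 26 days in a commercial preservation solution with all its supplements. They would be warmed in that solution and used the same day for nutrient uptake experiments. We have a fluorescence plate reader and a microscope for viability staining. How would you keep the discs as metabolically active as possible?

The main decision is whether your solution should contain iron chelators. TiProtec includes two, deferoxamine and LK 614, because they protect many cell types in the cold. Yet in human peritumor lung punches stored for three to four weeks and rewarmed in the same solution, they lower Alamar Blue activity, by roughly fivefold at four weeks. For tonsil, treat that penalty as a possibility. Since omitting them could also sacrifice useful protection, run one comparison before the pause.

1. Cut discs from a single donor, allowing at least three per condition, and give them a night in culture medium.
2. Measure each disc's starting activity. Incubate it alone in 445 µL warm phenol-red-free DMEM/F-12 with 5 µL Alamar Blue, shaking for 2 h at 37 °C. Read at 560/590 nm and subtract a tissue-free blank.
3. Assign one group to TiProtec lacking both chelators and two groups to complete TiProtec. Use 500 µL per disc, with 1% penicillin/streptomycin.
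4. Leave them at 4 °C for all 26 days without replacing the liquid. Don't shorten this step, because in lung a two-week test does not reveal the later loss.
5. Wash one of the complete groups into cold chelator-free solution. This tests washout, which is an unproven remedy.
6. Warm all groups for 3 h at 37 °C in the liquid they are now in.
7. Repeat the assay when you would normally begin the uptake experiment, and divide each blank-corrected value by that disc's starting value.

Let the plate reader decide. Viability stains reflect esterases and membrane integrity, so slices with very different metabolism can look equally good under the microscope.

If tonsil responds as lung does, the chelator-free discs will read well above those warmed in complete solution. Store your supply under whichever condition is most active, staying with complete TiProtec if the results are close.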